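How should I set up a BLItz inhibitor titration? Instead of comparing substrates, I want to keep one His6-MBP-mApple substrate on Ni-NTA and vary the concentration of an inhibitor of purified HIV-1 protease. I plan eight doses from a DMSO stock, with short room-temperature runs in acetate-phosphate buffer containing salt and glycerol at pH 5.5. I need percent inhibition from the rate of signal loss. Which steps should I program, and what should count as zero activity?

Define zero activity with fully inhibited enzyme, measured during the reaction step. Don't take it from the first wash. Your kind of substrate loses signal during an initial tube wash but stops falling in a subsequent drop wash. Subtracting the early slope would remove too much and exaggerate inhibition.

Program this entire sequence at 2200 rpm, with the same final DMSO concentration at every dose:

1. Load 14 µM substrate in a 4 µL drop for 60 seconds.
2. Wash in a 250 µL tube for 60 seconds.
3. Wash in a 4 µL drop of reaction buffer for 30 seconds.
4. Add a wash with matching DMSO.
5. Record proteolysis in a 4 µL drop.

Keep all the steps, because the leveling might come from the drop or simply from prior washing.

Run a buffer blank, fully inhibited protease and uninhibited protease identically. Expect the first two to be nearly flat and the third to fall clearly. Once you see that, calculate percent inhibition from the reaction slopes as 100 × (uninhibited − sample) / (uninhibited − fully inhibited).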